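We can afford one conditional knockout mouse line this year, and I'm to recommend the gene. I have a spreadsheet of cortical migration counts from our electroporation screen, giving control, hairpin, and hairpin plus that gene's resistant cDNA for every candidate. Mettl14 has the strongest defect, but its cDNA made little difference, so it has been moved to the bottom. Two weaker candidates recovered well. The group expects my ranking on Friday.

METTL14 is half of an obligate heterodimer and relies on METTL3 for stability, yet its rescue mix contained no METTL3. If the endogenous supply couldn't support the added protein, we may be discarding our best gene over an inconclusive test.

I'll mark it unresolved and ask for one more round before we order: control, then knockdown with vector, resistant METTL14, METTL3, or both under the same promoter. Partner shortage is only a hypothesis here, but if the pair alone restores migration to near control, Mettl14 goes back to the top.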